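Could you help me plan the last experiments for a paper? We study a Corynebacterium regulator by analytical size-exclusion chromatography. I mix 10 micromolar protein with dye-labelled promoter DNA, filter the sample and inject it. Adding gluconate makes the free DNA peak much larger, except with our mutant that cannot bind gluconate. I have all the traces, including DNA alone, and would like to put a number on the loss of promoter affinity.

The usual calculation treats everything outside the free peak as bound, but that includes any precipitate caught on your filter. If gluconate prevents precipitation, the peak grows even at unchanged affinity. Your mutant would lose that response just as it would lose true release.

1. Titrate protein against unrelated DNA of similar length. If this and the promoter both vanish without complex peaks, suspect aggregation.
2. Above all, integrate free DNA, soluble complex, void signal and trailing signal separately. Divide by the total from an equal DNA-only injection, and count the shortfall as missing. Release should deplete the complex, whereas solubilization recovers void or missing material.
3. Spin unfiltered wild-type and mutant samples, with and without DNA and gluconate. Check for pellets and signal lost from the liquid.
4. Run full thermophoresis titrations on cleared samples with no ligand, saturating gluconate and a nonbinding analogue. If clearing removes much material, reduce protein or adjust salt or detergent first.
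5. Report Kd(gluconate)/Kd(no ligand), claiming weaker binding only when the rise clearly surpasses replicate variation and the analogue's effect.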